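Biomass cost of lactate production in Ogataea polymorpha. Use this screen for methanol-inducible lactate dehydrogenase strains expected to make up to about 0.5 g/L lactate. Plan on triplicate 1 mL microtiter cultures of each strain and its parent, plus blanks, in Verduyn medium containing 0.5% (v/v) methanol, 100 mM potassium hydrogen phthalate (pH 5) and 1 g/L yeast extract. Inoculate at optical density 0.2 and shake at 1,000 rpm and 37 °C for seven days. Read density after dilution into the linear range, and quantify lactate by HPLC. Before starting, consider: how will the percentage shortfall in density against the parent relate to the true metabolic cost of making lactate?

The shortfall should approximate the biomass given up to make lactate, including the burden of expressing the enzyme. Acidification could exaggerate it if the product exhausted the buffer. However, 0.5 g/L lactic acid is only about 5.6 mM, against 100 mM phthalate working near its pKa, so producers should end up only roughly 0.1 pH unit below the parent. That is negligible for this acid-tolerant yeast, and acidification from ammonium uptake occurs in both strains. For scale, the top titre holds roughly 13% of the methanol carbon supplied, enough to lower density measurably. The blank-corrected percentage shortfall can therefore be read as a fair estimate of the metabolic cost.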